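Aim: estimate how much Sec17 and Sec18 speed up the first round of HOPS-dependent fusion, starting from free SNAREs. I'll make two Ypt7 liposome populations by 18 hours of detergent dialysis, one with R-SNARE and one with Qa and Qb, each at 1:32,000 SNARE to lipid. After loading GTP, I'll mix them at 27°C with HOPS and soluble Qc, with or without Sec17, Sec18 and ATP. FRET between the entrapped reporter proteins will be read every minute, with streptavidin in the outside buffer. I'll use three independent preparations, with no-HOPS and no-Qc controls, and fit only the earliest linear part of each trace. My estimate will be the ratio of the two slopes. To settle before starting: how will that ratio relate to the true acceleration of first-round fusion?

If I imagine this ratio turning out wrong despite clean controls, the first place I look is the long dialysis. SNAREs could become trapped in nonproductive complexes, and Sec17 and Sec18 would then seem to accelerate fusion simply by freeing them. Omitting HOPS or Qc would never reveal that.

How much trapping would it take? To fake a twofold effect, roughly half the fusion capacity would have to be locked up and then rescued within minutes. But R is reconstituted apart from Qa and Qb, and Qc arrives only at mixing, so the stable four-SNARE bundle cannot form during preparation. That leaves weaker Qa–Qb or self-associations. At 1:32,000, a 100 nm liposome carries only roughly three copies of each of its SNAREs, which gives little drive towards such assemblies. I can't exclude some, but a large trapped pool seems unlikely.

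The other thing those controls can't see is recycling. Sec18 can dismantle complexes after fusion and permit further rounds, which would inflate a late signal. However, a second round requires a first, and while only a small fraction of liposomes has fused, their contribution is minor. The early fit handles this, provided several readings fall before the faster trace bends. If they don't, I would read more often to avoid underestimating that slope.

Both arms share the same liposomes and reporters, so the FRET yield per first fusion cancels, while external streptavidin suppresses signal from leakage.

I therefore expect the slope ratio to be a fair estimate of the true acceleration of first-round fusion, with no substantial built-in bias, at these SNARE densities and protein concentrations. I would calculate it within each preparation after subtracting background drift, making sure the slower slope is clearly above the controls. It measures the combined effect of Sec17, Sec18 and ATP, without identifying which step they speed up.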